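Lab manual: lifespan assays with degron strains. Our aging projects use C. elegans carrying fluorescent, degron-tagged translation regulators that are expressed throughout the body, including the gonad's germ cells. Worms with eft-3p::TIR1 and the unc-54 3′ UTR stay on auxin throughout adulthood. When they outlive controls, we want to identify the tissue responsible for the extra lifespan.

These survival curves reflect protein loss wherever TIR1 works, which for this supposedly somatic driver can include germ cells. Findings differ among labs, so check your strain.

1. Measure germ cell fluorescence for each driver under assay conditions, because survival cannot reveal where protein disappeared.
2. Subtract untagged background and divide by similarly corrected fluorescence from tagged worms lacking TIR1, giving the fraction left.
3. Compare lifespan using germline sun-1p and intestinal ges-1p drivers to separate the sites.
4. Credit the soma only when lifespan increases with germline protein preserved.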